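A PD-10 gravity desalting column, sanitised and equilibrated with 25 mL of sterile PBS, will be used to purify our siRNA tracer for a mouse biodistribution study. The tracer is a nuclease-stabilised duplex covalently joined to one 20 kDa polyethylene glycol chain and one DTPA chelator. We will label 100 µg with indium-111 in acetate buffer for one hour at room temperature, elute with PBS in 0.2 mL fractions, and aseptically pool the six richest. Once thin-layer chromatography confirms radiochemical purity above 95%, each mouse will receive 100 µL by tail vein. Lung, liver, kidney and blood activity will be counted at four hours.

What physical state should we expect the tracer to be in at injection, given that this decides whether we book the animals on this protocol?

The duplex weighs about 14 kDa, so with PEG and chelator the tracer is roughly 35 kDa, and 100 µg is about 3 nmol. Six fractions total 1.2 mL, giving at most 2.5 µM, or around 8 µg per mouse. Particles would lodge in lung or liver and distort the counts, so I need to know whether anything could bring this material out of solution.

PEG can separate from phosphate solutions, but that takes polymer at several percent and phosphate approaching molar strength. Here PEG is about 0.005% and phosphate about 10 mM, both far too low. Even a labelling volume as small as 50 µL would contain only about 0.1% PEG. Each duplex also carries around forty negative charges, and nothing described supplies a polycation to condense it.

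Trivalent indium could in principle bridge duplexes. However, 10 MBq of carrier-free indium-111 is only about 6 pmol, or one ion per five hundred tracer molecules. Ten times that activity would still leave DTPA in fiftyfold excess, so there is too little metal to build a network.

Unbound indium could form hydroxide or phosphate colloid on meeting PBS. But acetate keeps it soluble during labelling, and DTPA captures it well within an hour at room temperature. The column then retains small indium species while the conjugate elutes early, and chromatography checks the remaining unbound fraction. That leaves very little to form colloid.

Radiation damage also looks small. With 10 MBq in 100 µL, locally absorbed electrons deliver about 2 Gy in an hour, generating around 1 µM of radicals in total. The tracer at that stage would be 30 µM, and the far more abundant acetate would scavenge much of that small burden.

I expect a clear solution of individually dissolved PEGylated duplexes, roughly 10 nm across and hundreds of times narrower than a lung capillary, with the indium held by DTPA. I am quite confident of that, and would book the animals on this protocol as planned.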